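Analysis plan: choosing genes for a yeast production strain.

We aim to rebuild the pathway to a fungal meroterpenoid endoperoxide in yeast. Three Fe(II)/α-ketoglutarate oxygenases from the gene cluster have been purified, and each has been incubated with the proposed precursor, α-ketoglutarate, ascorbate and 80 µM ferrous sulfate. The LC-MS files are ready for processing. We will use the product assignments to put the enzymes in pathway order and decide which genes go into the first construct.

Before ordering the pathway, we will repeat each assay with no added iron, relying on metal retained during chelator-free purification. Supplemented reactions will serve only as parallel comparisons. Free Fe(II) can rearrange an endoperoxide without changing its mass, so the existing files could make us discard the right gene.

We will compare retention times at each product mass. Any peak that replaces another upon iron addition will be flagged as a suspected artifact and withheld from gene selection. Because evidence for this effect is limited, we will check whether Fe(II) and ascorbate alone convert the unsupplemented product into it.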